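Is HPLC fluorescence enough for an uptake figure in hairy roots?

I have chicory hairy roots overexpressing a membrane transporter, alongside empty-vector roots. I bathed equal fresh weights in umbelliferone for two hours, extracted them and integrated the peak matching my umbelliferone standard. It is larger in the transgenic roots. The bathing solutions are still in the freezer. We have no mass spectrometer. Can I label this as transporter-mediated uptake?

Your detector will do, but you need those frozen solutions and some β-glucosidase before choosing a label. Roots convert umbelliferone to its glucoside, which elutes elsewhere. Where that conversion is fast, tissue expressing an exporter may show a bigger free peak despite holding far less coumarin overall.

Split each root extract and bathing solution in two, removing extraction solvent and transferring into enzyme buffer as needed. Digest one half and leave the other untreated. Verify complete cleavage with a spiked glucoside standard, and include unfed roots for background. The digested half gives free plus released umbelliferone, and the difference between halves gives the glucoside.

Convert the digested values to moles per flask and calculate roots/(roots + bath). Also divide roots + bath by the amount supplied, because uneven losses can pass for transport. You can claim net uptake if the transgenic roots keep a larger share and leave less in the bath. A smaller share with more outside indicates efflux. An unchanged share with proportionally more free compound points to altered metabolism or compartmentation.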